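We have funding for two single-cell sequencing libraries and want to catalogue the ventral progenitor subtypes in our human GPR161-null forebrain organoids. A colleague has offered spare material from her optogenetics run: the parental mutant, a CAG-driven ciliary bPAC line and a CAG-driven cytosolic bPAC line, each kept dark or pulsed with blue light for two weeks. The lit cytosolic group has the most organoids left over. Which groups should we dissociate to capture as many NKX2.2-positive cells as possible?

Make both libraries from the parental mutant, and leave out both illuminated bPAC groups. The plentiful cytosolic organoids may look like an untreated control, but two weeks of strong cyclase activity suppresses the ventralisation caused by GPR161 loss even without ciliary targeting. You would probably spend much of your sequencing on cells you do not want. Dark bPAC organoids are the fallback, as they should hold similar or somewhat fewer ventral cells than the parent. The size of the depletion is not well established, so stain siblings for NKX2.2 and NKX2.1 before dissociating anything.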